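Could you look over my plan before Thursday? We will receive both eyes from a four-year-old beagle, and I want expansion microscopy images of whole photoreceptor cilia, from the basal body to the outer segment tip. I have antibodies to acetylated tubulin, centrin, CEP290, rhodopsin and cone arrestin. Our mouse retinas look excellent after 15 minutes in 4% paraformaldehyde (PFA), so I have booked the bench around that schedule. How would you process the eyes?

Book an extra day for fixation. Fifteen minutes leaves dog outer segments broken and unevenly swollen, even while the cilium looks normal. Remove the cornea, lens and vitreous, then **fix each eyecup in 4% PFA for 3 hours and 2% PFA for 24 hours**. You should still get roughly fourfold expansion.

Next, cut 5 mm punches and peel the retina from the pigment epithelium. Anchor overnight at 37°C in 2% acrylamide with 1.4% formaldehyde. Soak in initiator-free monomer for 90 minutes, then gel with initiators for 45 minutes on ice and 60 minutes at 37°C. Denature in SDS buffer for the full 90 minutes at 95°C, expand and stain.

Judge preservation by comparing rhodopsin and cone arrestin with an unexpanded section. Separately, check that final gel diameter divided by initial diameter is near 4.2, and that centrin lies inside the axoneme with CEP290 outside. The shortest adequate fixation is unknown, and brightness may differ, so try both schedules on matched tissue if an antibody is weak.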